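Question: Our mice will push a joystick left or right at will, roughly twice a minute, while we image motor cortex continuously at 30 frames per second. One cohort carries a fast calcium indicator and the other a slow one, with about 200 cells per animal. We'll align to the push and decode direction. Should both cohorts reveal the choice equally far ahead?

Best answer: Your cohorts differ in something besides choosing that can feed the score, and such differences get mistaken for the property under study. In eyeblink conditioning, poor learners can seem badly timed because stray twitches make up more of their detected blinks.

Your extra ingredient is signal memory. Models show that aligning to a self-timed action can produce a long accuracy ramp without any forecasting, its length tracking the signal's relaxation time. I'd suspect a longer ramp with the slow indicator, though its lag and different noise could offset that. Neither onset dates the decision.

So predict the next push from regularly spaced, past-only windows, tested on held-out blocks. Compare each aligned curve with a simulation having that cohort's dynamics and randomly gated pushes at the observed rate. Permuting labels won't supply that null.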